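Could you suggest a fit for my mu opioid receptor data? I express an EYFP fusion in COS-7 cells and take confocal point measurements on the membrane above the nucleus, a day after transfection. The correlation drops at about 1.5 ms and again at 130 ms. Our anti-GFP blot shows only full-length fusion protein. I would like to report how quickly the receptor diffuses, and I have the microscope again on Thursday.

Most people would first fit membrane diffusion plus millisecond blinking. However, full-length receptor on intracellular membranes can produce that early drop, so your clean blot does not settle it.

On Thursday, measure the same cells before and after doubling the pinhole diameter. An unmoved early drop indicates photophysics, while a later one indicates diffusion. In the latter case, add a fast 3D component to your slow 2D component and multiply their sum by a dark-state term started at 5–10 µs. Convert each diffusion time τD separately with D = w₀²/(4τD), where w₀ is your calibrated beam radius.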